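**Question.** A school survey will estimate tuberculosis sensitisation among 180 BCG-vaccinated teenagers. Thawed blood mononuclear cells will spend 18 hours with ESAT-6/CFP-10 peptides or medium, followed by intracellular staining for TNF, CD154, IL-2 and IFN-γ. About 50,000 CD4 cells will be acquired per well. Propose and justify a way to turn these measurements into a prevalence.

**Model answer.** Each verdict rests on detecting rare events above a blank, and the available markers need not have equally quiet blanks. A large blank carries a large absolute counting error, which remains after subtraction, as does any non-specific effect of stimulation. Positive remainders therefore arise without true recognition.

Here CD154 is the marker prone to high background. At 0.5% of 50,000 cells, the difference between wells has a 95% counting error of about ±0.09 percentage points, as large as a real response. CD154 can also appear in many people negative by interferon-gamma release assay (IGRA), and fail to rise clearly when they convert. That behaviour is unexplained, and laboratories' findings vary.

Since subtracted CD154 alone could greatly overstate prevalence, count CD4 cells expressing any of the three cytokines. Compare positive and total counts between each pupil's wells using MIMOSA, a Bayesian mixture model. A responder needs both a false discovery rate of at most 0.01 and a frequency at least triple background. Report the proportion passing, acknowledging missed weak responses, and tabulate CD154-only cells separately. Check the readout by running local IGRA-negative and IGRA-positive donors identically, and seeing whether it distinguishes them.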